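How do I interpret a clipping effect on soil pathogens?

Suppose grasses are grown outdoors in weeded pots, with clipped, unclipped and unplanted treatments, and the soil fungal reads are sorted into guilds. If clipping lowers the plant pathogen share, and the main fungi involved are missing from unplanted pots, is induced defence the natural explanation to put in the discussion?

First find out what those fungi infect. One parasite of moss, which outlasts weeding, can account for most of such a drop. Unplanted pots differ in shade and dampness, so they cannot reveal its host.

Divide each taxon's change in mean share by the guild's change, check the main contributors' hosts, and reanalyse without them. If the effect rests on another plant's specialist, it says little about your grass. Known grass pathogens still count, however dominant. Evidence implicating moss is slim, so examine both plants' tissues yourself.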